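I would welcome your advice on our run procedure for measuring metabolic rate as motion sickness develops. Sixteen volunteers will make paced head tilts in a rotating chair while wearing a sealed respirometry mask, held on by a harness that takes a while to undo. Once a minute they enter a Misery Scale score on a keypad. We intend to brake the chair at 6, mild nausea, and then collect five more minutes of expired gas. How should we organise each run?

The change that matters most is to end the run before nausea. Vomiting into a sealed mask risks aspiration, and a person can pass from mild nausea to vomiting in less than 30 seconds. The scores in between do not guarantee time to brake and undo a harness.

1. Stop the head tilts and the chair at the first score of 4 or higher. A cutoff of 5 would yield more data, but avoidance takes priority here.
2. Fit a quick release, remove the mask on stopping, and drop the masked recovery period. Lower cutoffs have not been validated, so keep an attendant nearby and mention vomiting in the consent form.
3. Have volunteers key in every change immediately, as the entire escalation can fit between prompts.
4. Never continue for extra gas readings because the scores seem flat.
5. For steadily rising responses, use final score divided by exposure time as your sickness measure.
6. Pilot without masks, watch through recovery, and lower the cutoff if anyone retches. No events among n people still allows a risk of about 3/n.

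That pilot matters because the sparse evidence concerns linear oscillation, and rates during rotation may differ.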